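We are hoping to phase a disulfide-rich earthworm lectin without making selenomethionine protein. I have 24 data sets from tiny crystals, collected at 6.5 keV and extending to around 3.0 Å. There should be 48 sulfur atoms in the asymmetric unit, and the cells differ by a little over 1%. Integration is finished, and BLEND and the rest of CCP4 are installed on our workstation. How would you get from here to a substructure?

Most people would cluster in BLEND, merge the tightest group in synthesis mode, and discard the rest. That sacrifices multiplicity and sends everything through AIMLESS, whose default scaling may leave errors that mask your roughly 1% Bijvoet differences. Every cluster could then look useless although the crystals are fine.

Instead, check that indexing is consistent and feed all 24 unmerged sets to phenix.scale_and_merge, preserving separate Friedel mates. Its local scaling and anomalous weighting can make the difference between finding almost no sulfurs and finding most. Check that minimum_datafile_fraction has not excluded short sweeps.

Use BLEND only to define groups, merge those in Phenix too, and compare them with the complete set using phenix.anomalous_signal and SHELXC. Prefer a subset only if it clearly wins. Your cell spread alone is no reason to exclude crystals.

Next, run up to 10,000 SHELXD trials, cutting where d″/σ reaches about 1.3–1.4, and verify any standout solutions by density modification. Experience with this approach is limited to one protein, so keep a conventional merge as your control.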